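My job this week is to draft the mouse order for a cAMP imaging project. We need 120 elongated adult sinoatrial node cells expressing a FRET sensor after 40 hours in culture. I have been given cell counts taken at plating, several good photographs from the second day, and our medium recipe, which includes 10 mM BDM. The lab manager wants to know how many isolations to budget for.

Dividing 120 by the yield at plating would leave us short. BDM stops contraction, but by 40 hours the population shortens and rounds as it would in plain medium. Those photographs may show only the few cells that escape.

I should budget around 20 µM (S)-nitro-blebbistatin, which maintains both length and the proportion of spindles. Regular blebbistatin near 6.5 µM maintains length, but costs some spindles and adds fluorescence that interferes with FRET.

Because labs disagree about these outcomes, our own yield must set the order. I will split about three pilot isolations among the three supplements and a drug-free control. In random wide fields at 0 and 40 hours, I will record midline lengths, cells per field and elongated cells as a fraction of all cells, rounded ones included.

Usable yield per isolation is then starting cells × fraction still attached × spindle fraction at 40 hours × fraction of spindles expressing the sensor. I will divide 120 by that yield, round up, and allow extra for variation between isolations.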